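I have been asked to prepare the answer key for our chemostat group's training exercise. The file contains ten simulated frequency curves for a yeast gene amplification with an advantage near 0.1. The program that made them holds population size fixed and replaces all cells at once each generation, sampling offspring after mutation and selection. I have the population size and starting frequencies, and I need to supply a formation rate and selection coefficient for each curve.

A reflex correction for chemostat bias would make my rates about four times too low. Wright–Fisher inflates rates when it is fitted to strong sweeps shaped by chemostat dynamics, with overlapping generations, nutrient-dependent growth and a start-up phase. These curves have none of those features. Replacing a fixed population all at once by sampling is the Wright–Fisher process itself, so the usual model matches the data. I will fit each curve with it at the stated population size, inspect the fits, and report both parameters and their credible intervals unadjusted.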